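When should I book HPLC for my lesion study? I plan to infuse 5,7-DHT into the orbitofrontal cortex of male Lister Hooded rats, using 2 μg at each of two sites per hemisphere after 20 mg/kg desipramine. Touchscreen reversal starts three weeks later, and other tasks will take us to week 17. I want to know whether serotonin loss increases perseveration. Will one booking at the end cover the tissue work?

A tissue value comes from whatever serotonin is present on the day the rat dies, and yours will die fourteen weeks after reversal begins. With your protocol, about four fifths is gone at three weeks, yet levels can match shams beyond three months, even in rats that reversed poorly. Fiber regrowth is the likely reason, though unproven, and a weaker initial lesion could also give normal late values.

So book twice. Add at least five lesioned rats and five shams to the same surgery batch, matching infusions, anesthesia, analgesia, feeding and training. Pick them at random and collect orbitofrontal tissue on the day reversal starts. They verify your procedure, though not each tested rat's lesion.

Assay everyone else at week 17. For each date, calculate percentage depletion against sham orbitofrontal tissue, with a confidence interval. If early depletion is weak, fix the procedure before interpreting perseveration. If it is strong and the late loss is clearly smaller, keep the rats with normal final values in your analysis.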